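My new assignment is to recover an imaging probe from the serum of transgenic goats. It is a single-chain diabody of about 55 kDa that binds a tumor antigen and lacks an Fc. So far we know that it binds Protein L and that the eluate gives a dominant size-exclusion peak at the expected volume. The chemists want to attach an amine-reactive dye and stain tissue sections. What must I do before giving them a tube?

The dye will label any protein present, so I need better evidence than a peak. With cattle plasma, Protein L can bring along IgG, albumin bound to product, and roughly 50 kDa kappa chains that coelute with monomer, despite reassuring binding charts. I do not know whether goat serum behaves likewise. My first job is therefore a goat IgG ELISA on the eluate.

If IgG is there, I can exploit the missing Fc. Goat IgG binds Protein G, so I will apply the eluate in PBS, pH 7.2, and collect what runs through, first confirming on an aliquot that the probe is recovered. The fraction removed is 1 − (IgG mass after / IgG mass before).

Next I will fractionate on Superdex 200 and examine about 500 ng per fraction by silver stain on nonreducing 8% gels. On reduction, linked light chains should move to around 25 kDa while the probe stays put. Albumin can hide near the probe, so I will blot for both. Only the cleanest monomer fractions, clear of the dimer shoulder, go to the chemists. Should kappa persist, I will test staining on antigen-negative tissue.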